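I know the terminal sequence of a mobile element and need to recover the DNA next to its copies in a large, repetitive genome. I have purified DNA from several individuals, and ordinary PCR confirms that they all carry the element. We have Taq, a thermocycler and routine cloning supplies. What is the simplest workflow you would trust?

Copy outward from the element linearly, then give a highly degenerate walking primer only one to three cycles in which to bind. The abundance of genomic sites makes ligation or nesting seem necessary. However, walker priming is inefficient, and background requires it twice where a junction requires it once.

1. Put one 19-base tail on both primers. Follow it with 26–32 element bases in one, and ten degenerate bases plus a GC-rich six-base palindrome in the other. Test four walkers separately.
2. Mix Taq, 30–40 ng DNA, 0.2 µM element primer and 0.4 µM walker.
3. Anneal at 72°C for 20 cycles, then at 60°C for two. Extra cool cycles build background, so five is the ceiling.
4. Dilute 25-fold into 0.4 µM tail primer for 26 two-step cycles at 72°C.
5. Carry single-primer controls through both rounds.

When discrete bands require both primers, expect junctions. Clone and sequence several, because experience with this approach is narrow, and do not assume that you have found every copy.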